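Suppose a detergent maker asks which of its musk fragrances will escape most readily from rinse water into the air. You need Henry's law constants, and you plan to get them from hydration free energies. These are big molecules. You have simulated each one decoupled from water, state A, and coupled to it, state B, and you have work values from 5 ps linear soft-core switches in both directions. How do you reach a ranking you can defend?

Water needs time to leave the space a large solute is claiming. In a fast linear switch it stays too long and is expelled irreversibly, so your work values contain heavy dissipation and your estimate suffers. At room temperature, an error near 6 kJ/mol changes a Henry's constant tenfold.

So let the coupling respond to the water. Keep your soft cores and use enveloping distribution sampling, with β = 1/kT:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))].

From each end state, take the mean μ and standard deviation σ of ΔU = U_B − U_A. Slide E linearly from μ_A to μ_B, and begin with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

Notice that minus sign. Trapped water holds ΔU above E, and negative s answers by turning up B's forces. The cavity opens early.

Rerun both directions, counting the offset's motion as work, then add μ_B to the Bennett estimate. Experience is limited to one force field, so confirm that dissipation falls. Only then calculate your air-to-water concentration ratios, exp(ΔG_hyd/RT).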